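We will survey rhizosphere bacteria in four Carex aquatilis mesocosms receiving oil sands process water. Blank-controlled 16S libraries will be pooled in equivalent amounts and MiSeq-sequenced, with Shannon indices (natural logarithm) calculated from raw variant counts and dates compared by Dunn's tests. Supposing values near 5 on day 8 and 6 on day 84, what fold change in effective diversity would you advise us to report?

Let's follow the DNA from root to index. Sampling leaves some attached cells behind, extraction misses some tough ones, and PCR favours certain templates. We use the same procedure on both dates, so we are comparing the same recoverable fraction. Reagent DNA can join along the way, but the blanks cover that.

Root DNA can also come along and turn into plastid and mitochondrial reads. These would have to take a large, changing share of the libraries to shift Shannon by a whole unit. That is unlikely in rhizosphere material, and we can remove them by taxonomy.

At sequencing, the rarest variants get left behind, so could raw counts make a deeper library look more diverse? They could slightly, but Shannon weights variants by abundance, and equivalent pooling should give broadly similar depths. With tens of thousands of reads and a few hundred effective variants, we would expect a bias of roughly a tenth of a unit or less, well short of our difference.

Finally, we exponentiate. Day 8 gives about 148 effective variants and day 84 about 403, so we should report a roughly 2.7-fold increase in effective diversity, calculating the final figure from the unrounded indices within each mesocosm.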